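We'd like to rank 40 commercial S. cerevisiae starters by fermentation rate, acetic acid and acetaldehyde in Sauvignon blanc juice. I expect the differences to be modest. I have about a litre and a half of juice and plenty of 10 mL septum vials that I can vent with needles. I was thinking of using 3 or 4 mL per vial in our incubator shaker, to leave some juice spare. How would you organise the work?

Most people would shake a small fill and accept it once the average CO2 curve looked like a bioreactor's, but that check misses distorted end products. Shaken 3 mL vials pass it while producing far more acetic acid and acetaldehyde than wine contains. They also scatter most, with shaken 5 mL next and static 5 mL tightest.

Start instead with 5 mL standing still at 24 °C, vented through a 26G needle. Allow extra time, and expect acetic acid usually to be higher than in shaken 5 mL.

Not all labs get the same outcome, so first run one starter in six static vials alongside six at 175 rpm. Add six for each smaller fill you still want, as 4 mL needs its own check. Calculate means, standard deviations and coefficients of variation for your three traits.

Rule out any fill far above 0.2–0.6 g/L acetic acid or 20–80 mg/L acetaldehyde. If shaken 5 mL is just as tight, you can keep shaking. If static clearly wins on both measures of scatter, rank all 40 that way.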